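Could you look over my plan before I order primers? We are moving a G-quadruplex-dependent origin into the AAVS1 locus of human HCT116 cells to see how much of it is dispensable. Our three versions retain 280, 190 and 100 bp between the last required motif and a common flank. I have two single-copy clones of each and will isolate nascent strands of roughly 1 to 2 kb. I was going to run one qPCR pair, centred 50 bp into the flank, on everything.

Order three pairs. Yours would sit 330, 240 and 150 bp from the motif, so each truncation would be sampled nearer the expected initiation site. Despite your long strands, that could give the shortest version roughly a twofold unearned advantage.

Count downstream along the G-rich strand from the last required motif's 3′ end, and put every amplicon midpoint at 330 bp, within about 20 bp. Subtracting each retained length gives positions 50, 140 and 230 bp into the flank, respectively. Confirm that each product is specific to the insert.

Calibrate each pair on genomic DNA from the corresponding clone. Report enrichment relative to a strong endogenous origin in the same preparation, adjusted for copy number, with a background site about 5 kb away.

Then run all three pairs on all six clones and plot enrichment against distance from the motif. Overlapping curves suggest that the removed DNA is dispensable. If a curve shifts or broadens, do not rank it from one point. These curves also serve as your own check, because the twofold estimate is thinly supported and 330 bp is only a workable choice.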